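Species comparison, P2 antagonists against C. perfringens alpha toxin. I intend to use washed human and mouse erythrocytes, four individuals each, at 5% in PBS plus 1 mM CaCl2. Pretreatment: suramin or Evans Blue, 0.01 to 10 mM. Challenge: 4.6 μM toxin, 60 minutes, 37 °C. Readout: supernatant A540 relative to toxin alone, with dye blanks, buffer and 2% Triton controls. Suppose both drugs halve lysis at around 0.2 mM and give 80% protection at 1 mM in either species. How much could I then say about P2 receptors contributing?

Suramin and Evans Blue are polysulfonated sodium salts that block P2 receptors but also bind many other proteins. Could they protect osmotically? They add at most roughly 1–1.5 mOsm/kg at 0.2 mM and 5–7 at 1 mM, against about 290 in PBS. Osmotic protection generally takes tens of milliosmoles, so it becomes plausible only towards 10 mM, well after most protection has appeared.

The result would therefore show pharmacological protection in both species, consistent with P2 receptors amplifying lysis. It would not establish that target, since both drugs could also bind the toxin at these concentrations. Matching protection from apyrase or a selective antagonist would justify saying that P2 signalling contributes.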